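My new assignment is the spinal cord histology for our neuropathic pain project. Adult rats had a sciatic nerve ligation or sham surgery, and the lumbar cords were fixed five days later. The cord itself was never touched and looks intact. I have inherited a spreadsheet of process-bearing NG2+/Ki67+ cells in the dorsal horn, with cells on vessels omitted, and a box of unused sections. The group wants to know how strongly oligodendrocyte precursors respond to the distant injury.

Before averaging anything, I need to know which cells are in that spreadsheet. Nerve injury makes dorsal horn microglia divide, and dividing microglia can be NG2+ without losing their processes. An intact cord is no reassurance. Even unlesioned brain holds roughly eight times more dividing microglia a week after 10 Gy in young adult rats. Omitting vessels dealt with pericytes, but any NG2+ microglia are still counted, probably more of them after ligation.

I cannot borrow a correction from irradiated brain, and the share of dividing microglia that carry NG2 is poorly known. I will have to measure the overlap here.

First, I will stain unused sections from ligated rats and age-matched shams with Ki67, NG2 and Iba1 in one run. CD68 would leave too many microglia unmarked.

Next, I will collect confocal stacks with about 0.5 µm between planes. For each Ki67+ nucleus, I want to see the marker wrapped around it, since a precursor's process resting on a microglial cell could fool me.

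Then comes the decisive sorting. Any cell with Iba1 goes under microglia or macrophages, however bright its NG2. Only nonvascular cells with NG2 and without Iba1 go under presumptive precursors. I will test that assignment with NG2, Iba1 and PDGFRα on another set, where nearly all of them should show PDGFRα.

Finally, I will report both dividing populations per cubic millimeter by region, stating the age and the five-day interval. With c as the Iba1+ fraction of NG2+/Ki67+ cells in each group, the precursor fold change is the pooled fold change × (1 − c_ligated)/(1 − c_sham).

A real response may well remain, although it would not prove that precursors accumulate or mature. If the stored sections will not stain, I will relabel the spreadsheet as proliferating NG2+ cells and state that it may mix precursors with microglia.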